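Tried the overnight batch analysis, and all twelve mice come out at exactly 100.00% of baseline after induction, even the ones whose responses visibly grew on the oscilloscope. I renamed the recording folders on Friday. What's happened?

The script is almost certainly dividing the baseline by itself. Print the full paths and raw means it uses for one mouse's baseline and post-induction data, then match what you see:

1. If the paths are identical, the renaming probably broke the file matching, so both load the same recording. Update the pattern or lookup sheet.
2. If the post-induction path is missing, the script may be substituting baseline or a default. Fix the path and make missing files raise an error.
3. If the paths differ but the means match, check for duplicated files, cached results or a reused variable.

Your recordings are probably fine. Back them up, then rerun one mouse whose response grew into a fresh output folder and check it by hand before repeating the batch.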